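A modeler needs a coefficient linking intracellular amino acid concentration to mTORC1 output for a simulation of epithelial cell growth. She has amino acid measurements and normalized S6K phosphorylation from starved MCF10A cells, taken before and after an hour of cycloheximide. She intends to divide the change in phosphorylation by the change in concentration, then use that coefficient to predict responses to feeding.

Cycloheximide changes both amino acids, A, and NPRL2, N, a subunit of the mTORC1 repressor GATOR1. To first order, phosphorylation changes by ΔP = aΔA − bΔN. Her ratio therefore equals a − bΔN/ΔA, overstating the coefficient a if NPRL2 loss raises signaling.

Without synthesis, N/N₀ = 2^(−t/half-life). Tagged, overexpressed NPRL2's half-life of about 15 minutes implies that one sixteenth remains. Native decay needs measuring and b is unknown, so she cannot calculate a correction.

She should instead fit drug-free data, starving cells for 50 minutes and adding amino acids directly for 10.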